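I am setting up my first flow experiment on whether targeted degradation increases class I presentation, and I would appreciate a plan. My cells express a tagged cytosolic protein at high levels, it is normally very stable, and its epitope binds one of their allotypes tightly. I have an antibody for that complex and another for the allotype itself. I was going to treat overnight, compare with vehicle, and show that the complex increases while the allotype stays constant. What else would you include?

Base your specificity claim on a non-presenting allotype and antigen-free cells, and leave the presenting allotype free to change. One epitope may seem trivial among thousands, but a degrader releases peptides from many hours' worth of protein in a short time. Suitable peptides appear to limit how much class I reaches the surface and survives there. With an antigen like yours, the total may well rise because the experiment worked.

First, prepare your expressing cells, their parental line, and cells carrying the antigen without its degradation tag. Give each degrader or vehicle. The untagged antigen should show no change in abundance or presentation.

Second, replace the overnight endpoint with a series such as 30 minutes and 1, 2, 4, 8 and 24 hours. Presentation can be highest near two hours and then fall as the antigen runs out.

Third, measure the antigen, the specific complex, the presenting allotype and an allotype that cannot bind your epitope. H-2Db can serve for an H-2Kb epitope. Choose allotype-specific antibodies, since a pan-class I stain would blur the distinction.

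Fourth, subtract the signal of stained antigen-free cells from the complex readings and calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Show the totals in their own plots. Do not divide the complex by its allotype, because any fold increase in that total comes straight out of your apparent induction.

Finally, read the controls as a set. An increase limited to the presenting allotype in cells with degradable antigen supports greater peptide supply. An increase in parental cells reveals an antigen-independent action of the drug. When both allotypes increase only in expressing cells, consider additional epitopes or the consequences of removing the target.

The rise in total has been documented only narrowly, so measure its size yourself. A flat total is also compatible with success, particularly if antigen is scarce, binding is weak or peptide supply is already saturating.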